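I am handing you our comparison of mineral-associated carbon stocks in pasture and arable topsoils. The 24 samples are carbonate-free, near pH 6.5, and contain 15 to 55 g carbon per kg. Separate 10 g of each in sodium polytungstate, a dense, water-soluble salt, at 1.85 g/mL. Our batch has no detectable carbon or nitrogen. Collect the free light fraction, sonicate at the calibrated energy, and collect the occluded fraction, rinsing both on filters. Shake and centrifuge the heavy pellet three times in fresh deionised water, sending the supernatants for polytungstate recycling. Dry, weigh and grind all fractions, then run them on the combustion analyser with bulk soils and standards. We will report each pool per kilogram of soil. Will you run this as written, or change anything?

The calculation assumes that mineral-associated carbon stays in the heavy pellet throughout washing. Nothing in the procedure measures what leaves with the supernatants, so that assumption needs examining.

Concentrated sodium polytungstate will replace much of the calcium on the clay surfaces with sodium, and sonication breaks up the aggregates holding fine particles together. While the salt concentration remains high, those particles can still flocculate. Successive washes in deionised water remove that protection, and sodium-rich clay then disperses readily. The later rinses could therefore carry away fine clay and desorbed organic matter, even after a spin that produced a firm pellet earlier. These soils have no carbonate to replenish the calcium.

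The opposing case is that only a little mass would escape. However, the finest material is usually rich in carbon. As an illustration, losing 3% of the soil mass at 80 g carbon per kg removes 2.4 g per kg of soil, a considerable share of a sample containing 15. Pasture and arable soils may lose different proportions, so the error need not cancel. The bulk measurements would expose a shortfall, but could not assign it to a pool once the liquids were gone.

Other concerns are weaker. Residual polytungstate adds weight and dilutes the pellet's carbon, but those effects cancel when concentration is multiplied by fraction mass, although the extra weight could disguise lost clay. Carbon from the reagent is excluded by the batch analysis, and inorganic carbon by the absence of carbonate.

Some loss is likely, while its importance to the comparison remains uncertain. The separation should go ahead with one change: each sample's heavy-fraction rinses are to be held back from recycling. Recover their suspended fines by a longer, harder centrifugation and return these to the pellet before drying. Then measure the volume and organic carbon of the cleared liquid, reporting it as a separate soluble pool in the balance against bulk soil. Adding calcium to flocculate the fines is a poor shortcut, because it can precipitate the tungstate too.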